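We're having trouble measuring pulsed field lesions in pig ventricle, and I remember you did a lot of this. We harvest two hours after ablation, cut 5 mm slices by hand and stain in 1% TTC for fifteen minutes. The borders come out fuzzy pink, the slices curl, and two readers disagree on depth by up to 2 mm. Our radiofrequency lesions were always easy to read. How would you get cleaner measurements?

Your main problem is probably the two-hour harvest. Radiofrequency denatures enzymes immediately, whereas electroporated cells die over hours and can retain enough dehydrogenase activity to turn TTC pink. I'd harvest at 24 to 48 hours, accepting some oedema, or at about four weeks if you want durable scar dimensions. If the procedure must be terminal, ablate first, wait as long as practical, ideally four to six hours, and keep that interval constant.

The curling is probably fresh muscle contracting in warm stain, and uneven hand cuts add depth error. Rinse out the blood, wrap the tissue and chill it at minus 20°C until firm, usually one to two hours. Cut 2 to 3 mm slices in a guide, perpendicular to the ablated surface and through the lesion centre, since oblique cuts exaggerate depth. Keep a few lesions unfrozen for good histology.

Incomplete staining may also contribute. Use fresh 1% TTC in phosphate buffer at pH 7.4 and 37°C for 20 to 30 minutes in the dark, with plenty of solution, turning the slices halfway. Then fix them in 10% formalin for about 20 minutes to sharpen the contrast. Photograph both faces with a ruler, held flat between glass plates with spacers, under fixed lighting and exposure.

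Have blinded readers measure the photographs in ImageJ using one colour threshold referenced to remote myocardium. Record the pale core and the outer edge of the pink rim separately, with depth perpendicular to the surface. Try this on any existing photographs first, as your readers may simply be choosing different edges.

To separate the causes quickly, put a radiofrequency lesion in the next heart and process everything together. If it is crisp and remote muscle is brick red while the pulsed field border stays fuzzy, timing is the likely culprit. If both are fuzzy, fix the staining. For borders that remain ambiguous, use H&E and Masson's trichrome on the facing slice, allowing for processing shrinkage.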